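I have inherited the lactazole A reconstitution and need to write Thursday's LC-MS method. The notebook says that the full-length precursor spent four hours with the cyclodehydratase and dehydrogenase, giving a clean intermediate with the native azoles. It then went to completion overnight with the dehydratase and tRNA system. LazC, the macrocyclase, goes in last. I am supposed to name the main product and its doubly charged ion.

My instinct is to enter native lactazole, but clean azoles won't limit dehydration. With LazC absent, all five free serines should have reacted, including the usual survivor. I therefore predict Dha4-lactazole, 18 Da light, at m/z 692.20. I'll check that the linear peptide lost 90 Da rather than 72, then extract 692.20, 701.20 and 710.21. The heavy ion would dominate had LazC accompanied the dehydratase after azole formation, probably through premature closure. If we want the natural compound, I'll start another tube containing every enzyme.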